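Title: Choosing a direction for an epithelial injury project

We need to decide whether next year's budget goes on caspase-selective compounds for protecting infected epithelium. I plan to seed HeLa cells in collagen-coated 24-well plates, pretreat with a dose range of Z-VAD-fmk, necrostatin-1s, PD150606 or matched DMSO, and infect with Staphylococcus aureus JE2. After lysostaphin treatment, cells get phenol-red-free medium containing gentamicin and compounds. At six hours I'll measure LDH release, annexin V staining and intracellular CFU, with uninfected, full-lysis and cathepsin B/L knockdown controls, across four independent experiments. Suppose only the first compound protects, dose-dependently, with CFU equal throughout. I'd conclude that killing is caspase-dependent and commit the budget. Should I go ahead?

Protection could simply reflect fewer bacteria, particularly as the compounds are present before invasion, but equal intracellular CFU argues against that. Lysostaphin and gentamicin limit extracellular growth, while matched DMSO and the lysis controls make LDH interpretable. Annexin V cannot identify the death pathway, because it also enters ruptured cells, although it can corroborate protection.

The larger question is what Z-VAD-fmk inhibits. It is typically used at roughly 10 to 100 µM, far above what isolated caspases require, and it reacts irreversibly. At 50 µM for six hours, or about 20,000 seconds, an enzyme reacting at only 10 per molar per second would undergo roughly fourteen half-lives of inactivation. Even allowing for incomplete cell entry, quite poor cysteine protease targets could be substantially inhibited, and that inhibition would also be dose-dependent.

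The obvious host alternatives are reasonably covered. Assuming effective knockdown and dosing, the lack of protection from cathepsin B/L depletion and PD150606 weighs against those cathepsins and calpains, while necrostatin-1s addresses RIPK1-dependent death. However, JE2 brings its own papain-like cysteine proteases, the staphopains, and staphopain A can promote epithelial killing after the bacteria escape into the cytosol. Inhibiting it could preserve cells without altering CFU. Host knockdowns leave it untouched, and a calpain-directed compound cannot be assumed to block it. The whole predicted pattern could therefore arise through a bacterial enzyme that caspase-selective compounds would miss.

Hold the budget for one additional test: repeat the infection in cells lacking caspases 3 and 7, with and without Z-VAD-fmk. Commit if their loss reproduces the protection and the drug adds little. If those cells still die and the drug still rescues them, its relevant target lies elsewhere, possibly staphopain or another caspase. Staphopain inhibition is a plausible risk rather than a certainty, but it is very doubtful that this inhibitor alone justifies a year's spending.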